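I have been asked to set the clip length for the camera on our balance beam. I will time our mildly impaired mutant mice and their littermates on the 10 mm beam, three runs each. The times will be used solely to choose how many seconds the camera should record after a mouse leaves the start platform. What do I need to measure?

Beam times can mislead when they stand in for coordination. At least one mildly impaired line often crawls about as fast as it walks, although labs see different patterns, and I would check our own footage before making that kind of claim.

Here, though, the times only set a recording window. A crossing of a given duration needs the same length of video however the mouse moves, so elapsed time is exactly what I need. I will time the runs as usual and set the clip to cover the slowest crossings with a margin.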